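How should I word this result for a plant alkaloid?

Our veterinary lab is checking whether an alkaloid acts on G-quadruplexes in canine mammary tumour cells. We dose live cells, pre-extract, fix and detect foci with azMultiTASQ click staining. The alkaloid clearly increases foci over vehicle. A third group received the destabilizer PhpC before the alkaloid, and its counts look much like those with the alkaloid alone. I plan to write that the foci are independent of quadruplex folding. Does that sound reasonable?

That sentence could dismiss a real quadruplex effect. Your third group may have started from a higher baseline, because PhpC alone can increase foci with this preparation, roughly 1.5-fold in the nucleus and several times over in the cytoplasm. Similar totals could then mean that the alkaloid added much less.

Rerun with vehicle (V), alkaloid (L), PhpC only (P) and both (PL) side by side. Use 20 µM PhpC for an hour, then add your lowest reliably active, subtoxic alkaloid dose for four more hours.

For each independent run, take mean counts and calculate R = (PL/P)/(L/V), keeping nucleus and cytoplasm apart. Test log R against zero over the runs. A clear rise in L/V with R under one supports folding dependence. Make sure that PL − P is under L − V too, since high baselines shrink ratios, and that spots aren't merging.

Evidence for the PhpC rise is slim and may not carry over to dog cells, so report your own P/V. Repeating the four groups with γH2AX would give you a second readout.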